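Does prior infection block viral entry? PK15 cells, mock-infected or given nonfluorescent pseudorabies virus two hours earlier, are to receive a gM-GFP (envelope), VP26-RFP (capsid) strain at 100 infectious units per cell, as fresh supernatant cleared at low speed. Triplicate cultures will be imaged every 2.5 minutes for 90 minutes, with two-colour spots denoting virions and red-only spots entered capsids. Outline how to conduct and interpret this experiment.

Let's begin with what the colour change relies on. This assay suits enveloped particles that carry both labels and leave their envelope behind at fusion. Pseudorabies virus fits, because gM stays with the membrane while VP26 travels with the capsid.

Could most of our capsids be red-only from the outset? Lysed cells release naked capsids, but fresh, cleared supernatant should contain mainly enveloped virions, without the damage caused by freezing or sonication. We expect a minority background, shared by both arms. We can measure it by imaging the inoculum on glass and counting cell-bound spots at time zero.

Could green disappear without fusion? Bleaching or endosomal acidification might do that, but would have to remove much of the signal to hide a strong block. Our 37 frames are a modest exposure, which we can check on glass-bound virions, and directed movement towards the nucleus followed by docking supports real entry.

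So we bind the same inoculum to both arms in the cold, wash, warm to 37 °C and collect matched z-stacks, with the second exposure beginning two hours after the first. We count two-colour and red-only spots per cell, express entry relative to initially bound virions, and score nuclear arrival separately, comparing the triplicate cultures. Ninety minutes is too early for appreciable progeny capsids.

The experiment should answer the question. Fewer bound virions in preinfected cells indicates reduced attachment, while equal binding with fewer new red-only spots indicates blocked entry. Equal conversion means entry is intact, and reduced nuclear arrival would then place the block in capsid transport.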